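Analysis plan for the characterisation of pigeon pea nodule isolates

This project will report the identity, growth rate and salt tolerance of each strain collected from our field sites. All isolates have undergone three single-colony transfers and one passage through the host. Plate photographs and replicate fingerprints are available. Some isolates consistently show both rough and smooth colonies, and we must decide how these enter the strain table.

The usual choice would be to restreak and score persistent variation as dimorphism. However, closely associated organisms can share both colonies and nodules, so we will treat these isolates as suspected mixtures. Single colonies will undergo five minutes of maximum-speed vortexing in buffer with sodium deoxycholate before dilution plating. As validation is limited, a dilute series and a detergent-free control will establish that both types survive. True-breeding, genetically distinct descendants will be listed and measured separately. Dimorphism will be considered for genetically matched types, especially those regenerating both forms after dispersal.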